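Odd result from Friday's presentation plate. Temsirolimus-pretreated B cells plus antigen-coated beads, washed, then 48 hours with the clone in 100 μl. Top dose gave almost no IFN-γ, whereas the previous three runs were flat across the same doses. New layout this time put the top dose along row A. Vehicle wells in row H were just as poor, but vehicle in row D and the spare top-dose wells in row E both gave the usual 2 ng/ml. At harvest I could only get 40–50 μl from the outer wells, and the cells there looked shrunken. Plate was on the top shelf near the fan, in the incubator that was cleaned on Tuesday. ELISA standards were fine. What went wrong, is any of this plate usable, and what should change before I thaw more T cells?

This is almost certainly evaporation from the outer wells. They lost about half their volume, leaving medium concentrated enough to shrink the cells and stop them responding. Vehicle failed at the edge and the top dose worked in row E, so the loss follows position and gives no evidence of a temsirolimus effect. The fan probably contributed, but check the water pan first, as it may have been left empty or low after Tuesday's clean. Also check that the door seals and any port plugs were replaced.

The interior is usable with caution. Exclude the whole perimeter, including columns 1 and 12, regardless of the readings, and keep inner wells only where recovered volumes were normal. Look closely at rows B and G, since partial drying can either concentrate cytokine or suppress its production. Row E against row D agrees with your three flat runs, but I'd record it as supporting evidence rather than a complete fourth dose response. Correcting for volume won't rescue the edge wells, because the cells themselves were damaged.

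Before thawing, refill the pan with sterile water and run a medium-only plate for 48 hours on a middle shelf away from the fan. Use the layout you intend for the assay, with 200 μl in the inner 60 wells and 200 μl PBS around the perimeter. Compare recovered volumes with freshly filled wells, aiming for less than about 5% loss inside. If it still dries, use another incubator or a loosely lidded box with damp sterile towels, and have the humidity checked. Warn anyone else with plates in there.

For the real assay, keep cell and bead numbers per well unchanged in the larger volume, and expect roughly half the IFN-γ concentration. Spread each dose and vehicle across different rows so position can't mimic a drug effect. If this plate was only meant to confirm the three flat runs, I wouldn't spend another vial repeating it.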